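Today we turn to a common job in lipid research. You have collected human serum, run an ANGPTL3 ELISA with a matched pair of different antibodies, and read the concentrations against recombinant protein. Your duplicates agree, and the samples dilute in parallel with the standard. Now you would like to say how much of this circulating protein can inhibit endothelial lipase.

That takes a different measurement. Your standard is mostly active trimer, but serum ANGPTL3 appears to be mostly inactive, full-length monomer. Two different antibodies count both, probably overstating trimers more than twofold. So capture and detect with the same monoclonal. A monomer has only one site, and capture has already taken it. The evidence for monomer predominance is still limited, so fractionate your serum by size and look for one early peak with the new assay. Spiked trimer should raise that peak, while a spiked monomeric mutant should barely move it.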